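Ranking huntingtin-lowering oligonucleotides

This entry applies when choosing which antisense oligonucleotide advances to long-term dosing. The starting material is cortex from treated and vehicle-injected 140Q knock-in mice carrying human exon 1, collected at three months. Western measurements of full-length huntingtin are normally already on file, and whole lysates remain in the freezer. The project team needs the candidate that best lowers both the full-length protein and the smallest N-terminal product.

Most people would reprobe with 1C2, but it can miss endogenous exon 1 huntingtin, making a blank resemble knockdown.

1. Blot fresh aliquots onto nitrocellulose, because PVDF may lose this fragment.
2. Apply mEM48, initially at 1:50, to reveal soluble fragment and aggregates.
3. Locate the band with repeat-matched exon 1 lysate, because it runs around 50 kDa on Tris-glycine gradients but can approach 100 kDa on Tris-acetate.
4. Confirm signal in vehicle-treated knock-ins and none in wild type, since these conditions have not succeeded everywhere.
5. Only then rank candidates by loading-normalized signal relative to vehicle.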